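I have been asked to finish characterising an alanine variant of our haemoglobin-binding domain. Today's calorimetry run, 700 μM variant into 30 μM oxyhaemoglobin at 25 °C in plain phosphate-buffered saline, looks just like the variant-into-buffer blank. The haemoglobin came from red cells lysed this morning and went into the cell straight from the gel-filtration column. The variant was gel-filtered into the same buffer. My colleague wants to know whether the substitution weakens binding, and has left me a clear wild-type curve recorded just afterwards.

My first question with a flat haemoglobin trace is how the protein was kept. Oxyhaemoglobin left overnight above roughly 1 mM tetramer without reductant can stop binding, even at 4 °C, probably through oxidative damage. With that history I would start again, either dialysing with 1 mM β-mercaptoethanol or using dilute, freshly gel-filtered material.

But this haemoglobin was inside red cells until this morning and was used at 30 μM directly off the column. It never had that overnight exposure, and the wild-type curve agrees that it was active. There is no reason to remake it or add reductant.

I will therefore read the trace normally: the variant gives no detectable binding heat at 25 °C. Next I will repeat it at 15 °C with a matching blank, since an enthalpy near zero can hide binding at one temperature. Then I will run a pull-down alongside wild type. If the trace stays flat and less haemoglobin is retained, I will report weakened binding. Calorimetry alone cannot tell me that binding is abolished.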